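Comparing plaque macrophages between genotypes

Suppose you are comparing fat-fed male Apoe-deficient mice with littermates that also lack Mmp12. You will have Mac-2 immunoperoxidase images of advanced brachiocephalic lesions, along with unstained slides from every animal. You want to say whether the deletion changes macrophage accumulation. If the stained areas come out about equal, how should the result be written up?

Write that Mac-2-positive area was similar and that total macrophage content is undetermined. Then use the unstained slides before concluding anything more.

In advanced mouse lesions, Mac-2 misses most CD68-positive cells, and the proportion depends on genotype. Deleting Mmp12 lowers CD68 staining while raising the share that is Mac-2-positive. The two changes pull against each other:

Double-positive cells = CD68-positive cells × Mac-2-positive fraction.

As a matter of arithmetic, halving the first term and doubling the second leaves the product unchanged. Mac-2 alone could therefore shrink, conceal or reverse a genotype difference, and adding mice would not remove that bias.

To resolve it, take these steps.

1. Stain the spare slides for CD68 and Mac-2 together. Include a nuclear stain to identify individual cells and matched IgG controls to judge background.
2. Count over the full cross section of the plaque, using three to five sections per mouse. Record cells with CD68 only, Mac-2 only and both.
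3. Calculate each animal's CD68 content. Separately, divide its double-positive count by its CD68-positive count. Compare the genotypes on both values, since this is what exposes opposing changes.
4. Examine CD68 against smooth muscle actin. Smooth muscle cells can acquire CD68, so even the broader marker is no assured macrophage total. Absent overlap does not rule them out, because they can lose actin. A claim about origin requires lineage tracing.
5. Consider Mac-2 as a substitute in later batches only if your sections show a high positive fraction that is similar in both genotypes, with few Mac-2-positive cells lacking CD68. Do not expect this cross to meet those conditions.

In the final figure, show CD68 content and the Mac-2-positive fraction in separate panels. If the extra staining cannot be done, report Mac-2-positive area and leave out any statement that macrophage accumulation was unchanged.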